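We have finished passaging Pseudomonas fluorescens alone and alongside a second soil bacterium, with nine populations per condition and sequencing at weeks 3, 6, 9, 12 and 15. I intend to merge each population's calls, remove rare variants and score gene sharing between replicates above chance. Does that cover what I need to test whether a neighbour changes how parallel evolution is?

Add a persistence filter. Mutations appearing in a single week can inflate the union in Jaccard similarity, |A∩B| / |A∪B|, making the condition richer in them look less parallel. Some will clear your rarity threshold, and your chance correction is too small to compensate.

Before merging, flag mutations found in at least two weeks in the same population. Calculate the difference between conditions using genes with flagged mutations, then using everything, permuting population labels for each test. Publish both effect sizes. A difference present only with the one-week mutations included cannot support a claim about lasting parallelism.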